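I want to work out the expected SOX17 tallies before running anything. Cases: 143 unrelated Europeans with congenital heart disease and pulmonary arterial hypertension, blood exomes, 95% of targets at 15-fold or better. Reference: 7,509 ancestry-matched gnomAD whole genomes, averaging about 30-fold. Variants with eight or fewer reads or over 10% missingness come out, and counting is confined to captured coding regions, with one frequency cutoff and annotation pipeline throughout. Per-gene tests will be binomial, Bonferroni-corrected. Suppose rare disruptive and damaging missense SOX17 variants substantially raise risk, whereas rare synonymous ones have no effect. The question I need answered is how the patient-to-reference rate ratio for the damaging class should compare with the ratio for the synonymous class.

Your two ratios each combine a biological enrichment with the relative ability of the two datasets to detect variants. The detection part should be broadly shared, since synonymous and damaging variants are interspersed through the same two coding exons.

One concern is that SOX17 is GC-rich, so poor reference coverage could hide variants and create a patient excess. To manufacture even a fivefold excess, though, the genomes would have to miss about 80% of their variants while the exomes found theirs. That is implausible for 30-fold genomes, which usually cover GC-rich sequence more evenly than capture does. Any shortfall is likelier in your exomes, which would pull both ratios down somewhat. A general reference deficit would also raise the synonymous ratio, so it would not create the contrast between classes. The gnomAD per-base coverage track can confirm this before you start.

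The more practical limit is the size of the synonymous tally. The coding sequence is only about 1.2 kb. If roughly 0.2 to 0.5% of people carry a qualifying synonymous variant, you would expect about 15 to 40 reference carriers and only 0.3 to 0.7 patient carriers. Seeing none or one is therefore normal, and the observed ratio could be zero or around two to three without meaning anything. Exome-wide synonymous counts will give you a steadier calibration.

You should expect the damaging ratio to be well above one and well above the synonymous ratio, whose expected value is about one. For rare variants, the damaging ratio approximates the relative risk. As an illustration, a reference carrier frequency of 0.1% and a twentyfold risk would give about three patient carriers against 0.14 expected. That would be clear enrichment but would miss an exome-wide Bonferroni threshold, which would need roughly five carriers at that background rate.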